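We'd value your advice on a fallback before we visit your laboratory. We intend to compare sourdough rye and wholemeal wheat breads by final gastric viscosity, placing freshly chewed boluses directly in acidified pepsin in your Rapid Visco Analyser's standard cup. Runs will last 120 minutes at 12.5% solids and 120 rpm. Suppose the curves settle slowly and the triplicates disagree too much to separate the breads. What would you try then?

I would look inside the cup. Wherever a sample holds together much more strongly than the liquid around it, a rotor may sweep it along as a unit. The probable reason is that a bare wall offers no purchase for tearing it.

A chewed bread bolus can be swept along in this way, so slow settling could reflect late breakup, and the readings could stray either way from the viscosity of a mixed digest. You might call the breads indistinguishable without ever having measured them properly. Cutting the paddle down to give the lump room would probably aggravate matters.

I would keep the full paddle and add baffles, preferably from the first run. We need three plastic strips, 1 × 1 × 50 mm, running vertically up the wall at equal spacing, which closes the gap to around 1 mm. Once a pilot shows that they stay attached, the paddle turns freely and the bolus disperses, we will fix the settings and compare final baselines as relative values. Don't be put off if the new traces look spikier. Those momentary peaks are probably pieces catching as the paddle passes, and how long they persist gives you a qualitative account of each bread's disintegration.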